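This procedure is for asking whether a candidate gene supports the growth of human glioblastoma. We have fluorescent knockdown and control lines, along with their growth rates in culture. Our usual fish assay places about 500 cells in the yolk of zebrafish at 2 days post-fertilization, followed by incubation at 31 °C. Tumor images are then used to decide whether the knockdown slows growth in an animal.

1. Try control cells in both yolk and brain first, keeping temperature equal. This choice matters most, because glioblastoma can remain flat in yolk while expanding in brain. A knockdown cannot reveal slower growth if controls never grow.
2. Collect images each day, noting larval age. Yolk grafts can gain, keep, or lose burden, and experience differs between laboratories, so let your own images establish whether a peak exists.
3. Watch ages 5 to 6 days closely, because a late endpoint can erase an earlier gain. One mouse melanoma model at 31 °C climbs to about 1.7 times baseline over three days (2.5 times for tumor-repopulating cells), then collapses at that age. Glioblastoma may behave differently.
4. Compute B = area × mean fluorescence, totaled over all foci. Calibrate each line against known injected numbers so that B tracks cells.
5. Compare lines by B(final)/B(0) unless the pilot peaks. In that case, preset the peak day and use B(peak)/B(0) and B(final)/B(peak) to distinguish expansion from persistence.
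6. Investigate losses with tolerated dexamethasone versus vehicle. It prevents the melanoma collapse, hinting at host immunity.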